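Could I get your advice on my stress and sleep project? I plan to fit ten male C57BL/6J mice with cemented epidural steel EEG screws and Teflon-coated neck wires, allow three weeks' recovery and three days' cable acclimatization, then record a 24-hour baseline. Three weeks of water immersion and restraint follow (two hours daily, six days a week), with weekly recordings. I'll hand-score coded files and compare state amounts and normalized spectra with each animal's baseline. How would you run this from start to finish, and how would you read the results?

Your electrodes report voltage differences, which depend on contact quality as well as brain activity, so consider what you would see if stress did nothing. Cemented screws are usually stable between three and six weeks after surgery, and adult sleep changes little over that span. Modest amplitude drift largely cancels on normalization and rarely changes hand scoring. To mimic a sleep effect, deterioration would have to blur the states themselves, which you would see as noise, lost REM theta or poor muscle signal.

The sessions also keep mice awake and cool them, and both can alter subsequent sleep. That is part of this stressor, but it means that sleep immediately afterwards includes an acute recovery response.

I would run it as planned. After recovery and cable acclimatization, record the baseline under the same housing and lighting you will use throughout. Apply stress at a fixed clock time and water temperature, immersing only to the lower sternum, keeping the connector dry, and drying the mice afterwards. Monitor weight and recovery. Record on the same protocol day each week with unchanged amplifier settings, and compare matching clock hours, excluding the session window from baseline too. Score wake, NREM and REM, reject artefacts, and normalize spectra consistently.

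Read consistent within-mouse changes as effects of the stress procedure, separating light and dark phases. An early change that fades suggests habituation, while one that grows or persists on the rest day suggests a cumulative effect. Check absolute power too, because a rise in one normalized band lowers the others.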